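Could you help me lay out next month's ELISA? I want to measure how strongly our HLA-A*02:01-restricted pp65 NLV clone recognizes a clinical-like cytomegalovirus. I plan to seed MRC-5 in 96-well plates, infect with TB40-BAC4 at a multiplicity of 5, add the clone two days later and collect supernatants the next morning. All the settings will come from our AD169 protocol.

Run one pilot plate before booking the series. On that schedule, an NLV clone that responds to AD169 can give only background against TB40-BAC4. Labs get different results, however, and receptor-engineered T cells cultured with TB40-infected fibroblasts from the start do release IFN-γ.

1. Prepare uninfected, NLV-loaded, AD169-infected and TB40-BAC4-infected wells from one batch of MRC-5.
2. Add the clone at infection in one arm and 48 hours later in another, using the same virus dose.
3. Give parallel infected wells an HLA-C*07:02-restricted IE-1 CRV clone at 48 hours to show that the targets can be recognized. Pretreating targets with 300 U/mL IFN-γ for 72 hours before infection brings this control to full strength. Wash the cytokine away.
4. Assay undiluted supernatants after 24 and 48 hours of co-culture in each arm.

If the controls work but pp65 gives nothing, first try longer continuous co-culture, higher-avidity effectors or another dose, changing one at a time. Build the series around a condition in which TB40-BAC4 itself stimulates your T cells.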